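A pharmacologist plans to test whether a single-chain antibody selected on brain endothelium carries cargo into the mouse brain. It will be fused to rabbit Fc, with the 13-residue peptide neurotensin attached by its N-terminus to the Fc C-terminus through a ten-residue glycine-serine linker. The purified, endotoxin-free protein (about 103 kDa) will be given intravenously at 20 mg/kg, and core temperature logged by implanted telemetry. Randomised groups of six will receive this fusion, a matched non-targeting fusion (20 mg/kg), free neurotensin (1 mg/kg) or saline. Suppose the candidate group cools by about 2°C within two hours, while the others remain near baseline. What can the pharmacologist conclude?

I start from the fact that neurotensin lowers body temperature through receptors in the brain, which circulating peptide reaches poorly. Could tethering it to a bulky protein silence it? Its receptor-binding end is the C-terminal six residues, which remain free beyond a flexible linker. Any loss of potency would also hide delivery rather than mimic it, and the cooling shows that enough activity survives.

Could the cooling instead arise peripherally, or at brain regions lacking a tight barrier? The fusion dose is about 190 nmol/kg, or 390 nmol/kg of neurotensin for a dimer, against about 600 nmol/kg of free peptide. Free peptide disappears within minutes, so that control alone would not persuade me. The matched non-targeting fusion, however, supplies long-lived neurotensin on the same scaffold, with access to those same sites, and causes no cooling. That makes these explanations unlikely.

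I would conclude that the result is good functional evidence that the antibody carries active neurotensin across the blood-brain barrier to its central receptors. It does not measure the fraction of the dose delivered or show how widely it spreads through the brain.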